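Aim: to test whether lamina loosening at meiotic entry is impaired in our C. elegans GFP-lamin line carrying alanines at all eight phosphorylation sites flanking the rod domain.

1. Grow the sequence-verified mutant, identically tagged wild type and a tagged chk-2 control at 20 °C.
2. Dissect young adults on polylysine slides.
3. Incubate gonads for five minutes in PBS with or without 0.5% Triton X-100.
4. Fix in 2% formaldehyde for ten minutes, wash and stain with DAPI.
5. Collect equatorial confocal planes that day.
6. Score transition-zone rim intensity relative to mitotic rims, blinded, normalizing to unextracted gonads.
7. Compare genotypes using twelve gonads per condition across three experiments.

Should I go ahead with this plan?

Rim fluorescence after Triton reports how much GFP-lamin resists extraction, which is a reasonable proxy for how tightly the lamina is assembled. Applying detergent before formaldehyde is therefore the right order, since fixing first would lock the loosened pool in place.

A dim transition-zone rim could also reflect lower expression, imaging depth or changing nuclear shape. Equatorial planes, the mitotic reference within each gonad and normalization to unextracted gonads deal with most of that. Brief fixation and same-day imaging should preserve GFP, and any uniform loss cancels in the ratio. The tag could itself affect assembly, but the wild type carries the same one.

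Failed extraction deserves more thought, because it would leave bright rims and mimic the defect you are looking for. However, dissected gonads are readily accessible to detergent, and such a failure would also leave wild-type rims bright. Overly harsh extraction would show up as loss from mitotic nuclei and from the chk-2 control, which should remain resistant. That control lacks the usual crescent-shaped nuclei, but the corresponding region can still be located by its position along the gonad. The alanines might also stabilize mitotic rims, although that would tend to shrink the expected difference rather than create it.

If the eight sites were irrelevant, the mutant should lose transition-zone signal just as the wild type does. If they matter, it should retain more, approaching the chk-2 control. Your design separates these outcomes, so I am fairly confident that the risk of a misleading result is low, and I would go ahead as planned.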